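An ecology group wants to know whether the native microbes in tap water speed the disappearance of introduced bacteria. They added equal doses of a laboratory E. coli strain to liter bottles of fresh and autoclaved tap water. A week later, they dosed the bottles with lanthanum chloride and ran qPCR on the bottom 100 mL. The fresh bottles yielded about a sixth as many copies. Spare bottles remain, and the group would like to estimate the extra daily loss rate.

Measured copies follow Y = N₀ × exp(−kt) × R, where N₀ is the dose, k the loss rate, t the time and R the overall recovery. Taking the ratio between waters gives

k_fresh − k_autoclaved = [ln(Y_autoclaved / Y_fresh) + ln(R_fresh / R_autoclaved)] / t.

The obvious calculation drops the recovery term. However, lanthanum that captures most cells in autoclaved water can leave them evenly suspended in fresh water, so that keeping a tenth of the volume keeps a tenth of the cells. That alone could explain a sixfold gap.

At harvest, give all spare bottles 20 mM sodium bicarbonate (1.68 g per liter), followed by 0.2 mM lanthanum chloride. Mix for 20 minutes, settle for 60, remove the upper 90%, and homogenize the rest. Merely setting pH between 7 and 9 will not restore capture.

The improvement varies by species and is not established for every supply. Check that the floc phase holds over 60% of the copies found in both phases combined. Then measure R in each water by processing newly spiked bottles against a directly extracted spike, and insert both values into the equation.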